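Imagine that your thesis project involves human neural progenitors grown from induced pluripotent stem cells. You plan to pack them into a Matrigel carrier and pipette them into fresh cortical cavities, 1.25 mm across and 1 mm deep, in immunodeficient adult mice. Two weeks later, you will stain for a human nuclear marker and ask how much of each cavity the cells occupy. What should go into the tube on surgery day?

Try one volume of Matrigel to four of medium first. You may be tempted to use more gel to hold those precious cells in place. But when dense embryonic mouse forebrain cells go into fresh mouse cortical cavities of this size, one to two and one to three often leave spaces at the wall. One to four gives more uniform sizes than either, and bigger grafts than one to three or one to five. Perhaps cells spread better in a softer matrix, or perhaps a thinner mix pipettes more evenly. Neither explanation is proven.

So keep the suspension cold, at around half a million cells per microliter. Fill once the bleeding ends, top off with about half a microliter, and wait ten to thirty minutes before sealing.

Now, that advantage isn't established for human cells, and labs don't all get the same result. Run your usual recipe alongside, several mice each, with identical lot, density, volume and handling. Score area, gaps and variability blind. Unless your recipe does just as well, carry on with one to four.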